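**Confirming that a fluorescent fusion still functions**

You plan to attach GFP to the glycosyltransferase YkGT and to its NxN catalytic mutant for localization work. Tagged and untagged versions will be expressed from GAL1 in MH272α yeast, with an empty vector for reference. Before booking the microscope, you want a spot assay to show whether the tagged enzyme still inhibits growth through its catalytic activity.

The usual test accepts a fusion if it stops growth on galactose, but untagged YkGT NxN stops growth there too. A fusion with a damaged active site could therefore pass. The untagged pair separates on glucose, where wild type reduces growth and the mutant grows.

**What to do.** Adjust fresh cultures of all five transformants to an A600 of 1.0. Spot 4 µL of fivefold dilutions together on each selective sugar, and incubate at 30 °C for three to five days. Confirm that the vector grows. Do not add extra cells to even out a weak glucose row, because that weakness may be the activity you are testing. Compare protein levels after brief induction.

**How to read it.** A tag may change how much active enzyme is present, so examine the tagged pair on both plates. If neither plate separates them, try adjusting expression, going lower if both are inhibited. When tagged wild type inhibits growth and its comparably expressed tagged mutant grows, conclude that the fusion retains catalysis-dependent inhibition on that sugar.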